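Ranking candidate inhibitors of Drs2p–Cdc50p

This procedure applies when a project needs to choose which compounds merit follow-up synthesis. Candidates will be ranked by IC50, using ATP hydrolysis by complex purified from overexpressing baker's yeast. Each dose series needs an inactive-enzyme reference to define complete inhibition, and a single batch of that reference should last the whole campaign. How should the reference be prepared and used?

1. Choose the dephosphorylation mutant E342Q. The conventional D560N yields very little of either subunit, leaving too little matched reference for a campaign.
2. Co-express it with Cdc50p from one plasmid and purify at the wild-type scale, since its yield is normal.
3. Assay equal amounts of each complex with and without PI4P, keeping phosphatidylserine present. Subtracting the paired rates removes PI4P-independent background.
4. Define complete inhibition by E342Q's difference, since it has no detectable PI4P-dependent activity. Set untreated wild type's difference as full activity, then fit and rank the curves.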